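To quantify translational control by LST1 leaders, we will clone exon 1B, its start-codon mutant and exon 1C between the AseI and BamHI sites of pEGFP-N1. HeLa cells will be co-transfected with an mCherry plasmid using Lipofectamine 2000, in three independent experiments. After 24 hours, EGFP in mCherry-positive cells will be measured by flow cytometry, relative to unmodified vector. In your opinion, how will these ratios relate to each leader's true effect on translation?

I first want to know what differs between each construct and the unmodified vector, apart from the leader. In pEGFP-N1, BamHI lies in the multiple cloning site just before EGFP, but AseI lies at the very start of the map, upstream of the CMV enhancer and promoter. Cutting with both removes roughly 650 bases, including the promoter and transcription start site. Inserting only an exon leaves EGFP without its intended promoter, while the reference keeps full CMV activity.

Would mCherry cancel that difference? It identifies transfected cells and helps account for delivery, but it comes from a separate plasmid with its own promoter, so it cannot correct for lost EGFP transcription. Any remaining signal would depend on cryptic initiation, read-through or promoter activity within the exon, and those transcripts might not even contain the intended leader.

I would ordinarily wonder whether leaders alter mRNA abundance enough to mimic translational control. A twofold RNA difference could explain a twofold fluorescence difference. Here, losing CMV would probably lower transcription by orders of magnitude, overwhelming the effect of interest. Comparing exon 1B with its start-codon mutant is better matched, but both would probably be too close to background, with undefined transcription starts, to give a useful ratio.

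As described, I expect all three constructs to give very little EGFP, including the mutant. The ratios would look like profound repression while mainly reporting promoter deletion. I would clone between NheI and BamHI instead, after checking the inserts for those sites, or explicitly restore CMV upstream of each leader. I would then sequence the promoter and junctions, check the frame of upstream start codons relative to EGFP, and divide fluorescence by EGFP mRNA measured in DNase-treated samples. Those corrected ratios, particularly 1B against its mutant, would estimate translational control.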